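To infer how plankton feed, ecologists assign RNA from seawater to species using a reference database. Changing the database can create or erase a seasonal switch in feeding, probably because genes missing from the reference appear silent. Resampling the reads gives no warning.

Materials chemists making polymer microparticles can get closely matching batches on one magnetic stirrer, yet quite different sizes on another at the same setting, possibly because of motor or plate design. In both cases, replication measures only what was allowed to vary, and something influential stayed put.

Exercise

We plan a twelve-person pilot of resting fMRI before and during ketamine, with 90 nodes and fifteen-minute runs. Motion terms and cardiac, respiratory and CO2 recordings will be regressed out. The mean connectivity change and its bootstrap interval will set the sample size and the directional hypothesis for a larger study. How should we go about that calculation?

Solution

The bootstrap varies participants, much as the ecologist varies reads and the chemist batches. The clean-up, like the database or stirrer, never changes, so the interval understates the uncertainty. Here ketamine probably adds structured artefacts that outlast regression and resemble connectivity. We might size a study to confirm an increase that another pipeline would call a decrease. Keeping one stirrer protects a comparison of formulations, but keeping one pipeline won't protect ours if the noise changes with the drug.

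Settle the clean-up before calculating. Under ketamine, physiological or tissue regressors can give mostly increases, while removing noise identified by independent component analysis (ICA) gives mostly decreases. Make the primary model ICA noise components plus 24 motion terms and the recordings, and rerun the pilot with physiological, tissue and ICA regressors separately, retaining motion. Check whether regressor count explains any difference by adding phase-randomised ICA and physiological regressors to the tissue model. Then size the study conservatively from the primary model, and register two-sided tests with the same pipeline comparison.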